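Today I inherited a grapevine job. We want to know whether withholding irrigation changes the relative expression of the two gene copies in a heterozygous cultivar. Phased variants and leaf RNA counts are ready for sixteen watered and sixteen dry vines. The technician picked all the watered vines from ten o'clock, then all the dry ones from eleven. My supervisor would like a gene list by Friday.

Dry also means later here. Taking ratios will not remove that hour, because one allele may respond to sun, heat or the clock more than its partner. With no overlap in picking times, I cannot reliably adjust it away, even if each group looks stable internally. Friday's list has to be labelled confounded.

I will pick again, alternating watered and dry vines and recording order, time and position. Then I will fit log2(copy A/copy B) against irrigation, block and a simple curve of order, using precision weights, before attributing anything to water.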